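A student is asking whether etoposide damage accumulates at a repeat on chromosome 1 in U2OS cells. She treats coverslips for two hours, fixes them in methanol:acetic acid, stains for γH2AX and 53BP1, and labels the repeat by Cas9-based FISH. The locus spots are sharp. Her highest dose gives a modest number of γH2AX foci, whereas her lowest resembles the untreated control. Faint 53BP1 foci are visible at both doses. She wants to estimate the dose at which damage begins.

**1. How do images like these arise?**

They arise when acid reaches chromatin before the antibodies do. Methanol:acetic acid extracts histones, and γH2AX is a histone. Roughly two-thirds of the foci can disappear from heavily damaged cells and nearly all from mildly damaged ones, creating a false dose threshold. Some 53BP1 stays detectable, so its presence does not vouch for γH2AX. These slides cannot answer her question.

**2. How should she prepare the next set?**

She should finish staining before using acid, because completed staining withstands it. She fixes new coverslips in prechilled 100% methanol for 5 minutes at −20°C, washes in PBS and blocks in 1% BSA. She applies primaries overnight at 4°C, followed by Alexa Fluor 488 and 555 secondaries for one hour at room temperature. Next she refixes in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C and washes three times in PBS. Cas9 nickase binding, helicase unwinding and probe hybridization follow at 37°C. A protective formaldehyde step is unnecessary and would probably impede Cas9.

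**3. What should she expect, and how can she confirm it?**

Focus numbers should resemble those from methanol alone, so about 50 cells per condition per replicate is a sensible start, adjusted for the variance she sees. Foci may stand out less from the background, and γH2AX–53BP1 colocalization may read lower. She should therefore derive thresholds from fully processed samples and compare doses within a single protocol.

The approach rests on little data and has not worked equally well in every lab. For each antibody, she should run 0, 1, 10 and 100 μM etoposide for two hours with methanol only, acid before staining and acid after staining. The third arm should track the first, especially at low doses. H2B staining should mirror the DNA stain, with a diffuse rim pointing to extraction. Finally, she should count again after FISH, since retention through those steps is less well established.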